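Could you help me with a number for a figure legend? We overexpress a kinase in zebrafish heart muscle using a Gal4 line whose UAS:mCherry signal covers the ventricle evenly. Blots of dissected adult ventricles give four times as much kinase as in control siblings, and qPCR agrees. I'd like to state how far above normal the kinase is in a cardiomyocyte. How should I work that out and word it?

First immunostain the kinase in matched transgenic and control hearts. Even mCherry doesn't guarantee even kinase, and both your assays average over cells. Identify all cardiomyocytes with an independent nuclear marker, and score the fraction, f, above a control-based threshold in each fish. If they brighten together, report roughly fourfold. If only some do, report f and their level, 1 + 3/f, assuming similar cells and no change in the others. Other cell types in the lysate will make either estimate low. Until you have stained, write "fourfold, averaged over the ventricle."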